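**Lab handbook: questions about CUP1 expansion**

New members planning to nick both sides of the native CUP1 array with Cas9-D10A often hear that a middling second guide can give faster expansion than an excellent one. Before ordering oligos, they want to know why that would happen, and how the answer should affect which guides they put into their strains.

Most people would first combine the two best solo guides. These can add less than their sum, while a moderate partner can give two to three times their joint rate. The cause is unsettled. Two strong guides may often break both ends at once and prevent productive repair, or sequence and position may decide cooperation regardless of strength. These steps serve either way.

1. Copy the exact sequences and positions of a working pair if you have one, because the advantage belongs to the whole pair.
2. Otherwise, combine your best guide with the strongest opposite-flank guide and with one or two weaker ones. Nearly inactive guides qualify, since solo gain need not reflect nicking or usefulness as a partner.
3. Use the finished strain, including single guides and a non-targeting control, because engineering the locus can change solo strength.
4. Induce triplicates for three days, run qPCR, and divide copies gained by generations, so that differences in growth don't distort the comparison.
5. Keep the pair with the highest absolute rate, because a pair can exceed its solo sum and still be slow.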